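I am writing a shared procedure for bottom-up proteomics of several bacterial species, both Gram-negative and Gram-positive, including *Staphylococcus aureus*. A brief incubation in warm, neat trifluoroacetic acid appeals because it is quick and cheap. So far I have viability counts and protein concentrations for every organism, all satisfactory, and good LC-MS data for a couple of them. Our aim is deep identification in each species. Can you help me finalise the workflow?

Signing off now would treat dead cells and a normal protein concentration as proof of proteome coverage. *S. aureus* can pass both checks after brief acid lysis and still give around two-thirds fewer peptides than after bead-beating. Good depth in other organisms does not predict this, so approve lysis species by species.

1. Split a single culture of each untested organism into three acid preparations and three bead-beaten ones.
2. For beating, use 0.1 mm silica beads at 6.5 m/s, in three 45-second bursts with 90-second pauses. Either 2% SDS with SP3 cleanup or buffered 8 M urea, diluted before digestion, will serve. The beating matters far more than the buffer.
3. Analyse the same peptide mass under the same acquisition settings. Turn off match-between-runs, which hides losses.
4. Compare fully cleaved peptides, precision and coverage, meaning proteins with at least two peptides divided by protein-coding genes.
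5. Specify acid wherever it gives similar depth.

Until then, write bead-beating into the procedure for *S. aureus*. Its shortfall rests on limited evidence and may shift with strain or growth phase.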